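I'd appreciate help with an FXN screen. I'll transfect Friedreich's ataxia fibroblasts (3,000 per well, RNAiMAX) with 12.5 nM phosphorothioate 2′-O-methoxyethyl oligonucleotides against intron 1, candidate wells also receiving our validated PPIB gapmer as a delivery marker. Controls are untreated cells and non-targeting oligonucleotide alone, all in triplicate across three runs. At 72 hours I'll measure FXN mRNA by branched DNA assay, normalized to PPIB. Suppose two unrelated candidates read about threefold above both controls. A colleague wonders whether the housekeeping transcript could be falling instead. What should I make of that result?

Your delivery marker knocks down your normalizer, and it is present only in the candidate wells. A working PPIB gapmer will lower the denominator there while leaving it intact in both controls, so your colleague is very likely right. A knockdown of about 67%, which is quite ordinary for a validated gapmer delivered by lipid, would produce a threefold rise in FXN/PPIB with no change in FXN. Two unrelated candidates giving the same value is just what their shared gapmer would cause, and replication across runs would simply reproduce the bias.

Look at the separate, background-subtracted signals first. If PPIB has fallen to about a third while FXN is flat at similar cell input, the apparent induction is explained. A real FXN effect could be mixed in, but this ratio cannot establish it.

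Repeat with the gapmer in separate delivery-control wells, or include it equally with the non-targeting oligonucleotide and normalize to untargeted transcripts such as HPRT1 and TBP. Keep total oligonucleotide matched, and do not call either candidate a hit yet.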